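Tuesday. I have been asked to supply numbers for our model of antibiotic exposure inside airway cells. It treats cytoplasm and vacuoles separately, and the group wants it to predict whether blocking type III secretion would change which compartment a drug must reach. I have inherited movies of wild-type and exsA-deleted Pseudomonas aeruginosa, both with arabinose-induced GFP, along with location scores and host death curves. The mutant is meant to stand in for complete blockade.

The prediction rests on the gap between these strains, so I need to know that the wild type was behaving normally. It may not have been. Turning on that plasmid with arabinose can cut secretion and cytoplasmic spread, while the mutant sits in vacuoles either way. I could conclude that blockade changes little simply because my baseline was already partly blocked.

Can the death curves reassure me? No, host death can look normal while location shifts. Can I rescale the scores? I have no factor to use, and the evidence comes from one background and construct. Less arabinose isn't a proven cure either.

I'll refilm wild type with secretion-promoter GFP and no inducer, alongside the old label, and check secreted proteins with and without induction. The mutant keeps arabinose because it cannot light that reporter.

That leaves the bacteria whose secretion system stays off. I won't see them, which would shortchange the model's vacuolar compartment. Since the model needs the whole population, I'll add parallel fixed wells with inside/outside antibody staining. Fitting can wait until then.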